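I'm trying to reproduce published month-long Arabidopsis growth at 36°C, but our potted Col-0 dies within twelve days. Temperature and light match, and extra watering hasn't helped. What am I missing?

My best bet is humidity. Potted Col-0 can grow for about a month at 36°C, but this is near its limit and needs humid air. At 60% relative humidity, air at 36°C has about twice the drying power it has at 22°C, so leaves probably lose water faster than roots supply it, however much you water.

Log humidity at plant height while the chamber is hot, and hold it at 80% or more throughout, using a humidifier or vented covers. The exact threshold is uncertain, so treat that as a starting minimum. Then measure leaves and compost with a fine thermocouple, because covers trap heat and an extra degree or two matters here.

Ask the authors about their humidity, and whether they used agar plates, cooler nights or plants established at a lower temperature, since such details often go unreported. Meanwhile, establish seedlings for seven days at 17°C before transfer.

The extra watering may also be hurting, as hot, saturated compost suffocates roots. Tip out a failing plant, and if the roots are brown and soft, add a quarter perlite and drain trays after watering.

For the next run, compare your current humidity with 80% or more, ten plants each at 36°C. New leaves should tell you within two weeks, though even growing plants will be sterile. If both groups fail, try older plants given three days at 28 to 30°C before transfer, or 24°C nights. If only cool nights work, use them and report the difference, or fall back to a constant 30 to 32°C.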